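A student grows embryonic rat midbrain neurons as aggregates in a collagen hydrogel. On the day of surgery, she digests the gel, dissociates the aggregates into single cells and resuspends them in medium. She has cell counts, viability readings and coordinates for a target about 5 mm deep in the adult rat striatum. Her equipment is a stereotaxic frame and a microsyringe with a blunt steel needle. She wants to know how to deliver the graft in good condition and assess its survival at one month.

**Question 1. When can the trip down through the brain damage a graft, and is this such a case?**

The risk arises with soft, preorganised grafts, such as hydrogel columns containing axon tracts. Brain tissue can enter the descending needle and squash the column lengthwise against the plunger. Those grafts call for a sealed, pre-slit sheath over the tip, torn open at depth before the needle is retracted over a stationary plunger.

This student's neurons grew in a gel, but she has dissociated them. A suspension has no fixed length, cell body zone or axon tract to be compacted, so the ordinary open needle is right. A sheath would only widen the wound.

**Question 2. How should she deliver the cells?**

1. Adjust the suspension to the viable cell concentration in her approved protocol.
2. Mix it gently just before loading, because settling changes the dose, and fill the sterile syringe without bubbles.
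3. Secure the anaesthetised rat in the frame, provide analgesia, drill the burr hole and open the dura.
4. Lower the needle slowly to the target.
5. Inject the planned volume over several minutes to limit pressure and backflow.
6. Wait a few more minutes, withdraw slowly, close the wound and monitor recovery.

Of these steps, even mixing and unhurried injection deserve the most care, since they govern how many cells reach the target and stay there.

**Question 3. How should she assess the outcome?**

She should measure viability in the leftover suspension to see whether the last animals received poorer cells than the first. At one month, she can cut ordinary serial sections, stain for a marker that identifies the grafted neurons and estimate their number by stereology. Dividing that estimate by the number of viable cells injected gives the yield of surviving neurons per cell delivered.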